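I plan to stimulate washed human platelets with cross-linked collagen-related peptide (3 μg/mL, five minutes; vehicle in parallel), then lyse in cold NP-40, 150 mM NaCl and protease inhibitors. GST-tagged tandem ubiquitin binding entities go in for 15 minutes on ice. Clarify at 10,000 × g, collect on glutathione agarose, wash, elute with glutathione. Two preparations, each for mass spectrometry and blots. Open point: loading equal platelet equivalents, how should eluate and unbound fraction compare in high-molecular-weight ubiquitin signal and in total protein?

The comparison depends first on binding capacity. As a rough estimate, a billion platelets contain 2 mg of protein and a few hundred picomoles of ubiquitin, only part of it in chains. A typical 50–100 μg of GST-tagged binder supplies around a nanomole, a comfortable excess over those chains. In a millilitre, that is about micromolar, well above the nanomolar dissociation constants for polyubiquitin, so 15 minutes on ice should suffice. Ordinary quantities of glutathione agarose can hold that much binder.

Deubiquitinases could compete with capture, since standard protease cocktails inhibit them poorly. They would, however, have to strip most chains in the cold before the excess binder occupies and shields them. With prompt addition, modest trimming is much more likely than wholesale loss.

Nonspecific adsorption to GST or agarose also deserves sizing. If roughly 0.1–0.5% of the lysate survives washing, it contributes 2–10 μg, which could rival the mass of true conjugates. That matters when calling an individual mass spectrometry hit ubiquitinated, for which a GST-only control and diglycine site evidence would help. It cannot appreciably deplete either bulk protein or polyubiquitin from the lysate, so it does not alter the comparison between fractions.

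At equal platelet equivalents, the eluate should therefore contain most of the soluble high-molecular-weight ubiquitin signal as a strong smear, with the unbound fraction markedly depleted. Total protein should show the reverse: the unbound lane will look almost like the clarified input, while the eluate will hold roughly a few percent or less of the platelet protein, plus a prominent band of eluted GST-tagged binder. Free ubiquitin and some monoubiquitinated proteins will remain unbound. This pattern should hold in both conditions, probably with a stronger eluate smear after collagen-related peptide.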